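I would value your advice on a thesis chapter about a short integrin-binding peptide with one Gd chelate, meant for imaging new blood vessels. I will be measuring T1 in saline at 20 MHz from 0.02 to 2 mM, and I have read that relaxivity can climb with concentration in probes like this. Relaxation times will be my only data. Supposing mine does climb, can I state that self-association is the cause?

You can call it the leading explanation, but stating it as fact takes more than relaxation times. Such peptides can double their r1 over your range, making one slope overstate the dilute value, though yours may differ.

First calculate r1 = [1/T1(sample) − 1/T1(saline)]/c at 0.02, 0.2 and 2 mM, with replicate blanks and a Gd-DOTA control. A firm attribution would also need a free Gd test and diffusion NMR or light scattering.

If the values are constant, quote one. If the peptide alone climbs, give each with its concentration and write that the increase "most likely reflects self-association".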